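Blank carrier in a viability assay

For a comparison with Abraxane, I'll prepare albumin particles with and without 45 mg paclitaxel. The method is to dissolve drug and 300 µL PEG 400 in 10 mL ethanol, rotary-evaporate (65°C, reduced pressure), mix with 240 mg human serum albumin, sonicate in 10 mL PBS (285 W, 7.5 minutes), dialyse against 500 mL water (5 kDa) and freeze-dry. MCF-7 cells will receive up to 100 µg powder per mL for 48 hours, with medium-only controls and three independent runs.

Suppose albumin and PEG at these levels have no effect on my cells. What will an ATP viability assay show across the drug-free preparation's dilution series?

With albumin and PEG taken as harmless, any effect of the blank would have to come from processing residues. Ethanol starts at about 8 g, but evaporation removes nearly all of it, dialysis dilutes the remainder roughly fiftyfold, and freeze-drying removes more. Even if the powder retained an implausible 10% by weight, the top dose would supply only 10 µg/mL, or about 0.001%. That is hundreds of times below the concentrations that usually reduce viability.

Buffer salt is the other candidate. The PBS contributes roughly 100 mg, falling to about 2 mg if dialysis reaches equilibrium, beside 240 mg of retained albumin. Even a powder consisting entirely of salt would add only about 3 mOsm/L to medium of roughly 300 mOsm/L, too little to disturb the cells or the luciferase reaction.

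The drug-free preparation should therefore give an essentially flat dilution series, with ATP signals near 100% of the medium-only control at every concentration up to 100 µg/mL after 48 hours. There should be only ordinary assay scatter and no IC50 to fit.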